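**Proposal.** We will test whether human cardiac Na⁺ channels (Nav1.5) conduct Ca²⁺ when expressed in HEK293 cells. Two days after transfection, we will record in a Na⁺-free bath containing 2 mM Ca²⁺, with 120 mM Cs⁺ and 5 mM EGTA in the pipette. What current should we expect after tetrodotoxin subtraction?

**Review.** A marginal activity is being sought against a concentrated background that is never varied. Secondary effects of such backgrounds can make "weak" read as "absent". Buffer salt, by an unknown mechanism, can erase the modest calcium-free assembly of engineered light-harvesting proteins.

The candidate here is Cs⁺, whose efflux through Na⁺ channels is also tetrodotoxin-sensitive and opposes Ca²⁺ influx. You may well record outward current and infer that Ca²⁺ cannot pass. Complete masking occurs in mouse apical myocytes, though it remains unproven in this cell line.

Please make the main recordings with 150 mM impermeant N-methyl-D-glucamine replacing Cs⁺, at pH 7.3 with HCl. Keep permeant monovalent cations out of both solutions, and retain a separate Cs⁺ group for comparison. If efflux is hiding Ca²⁺ entry, the substitution should reveal an inward current.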